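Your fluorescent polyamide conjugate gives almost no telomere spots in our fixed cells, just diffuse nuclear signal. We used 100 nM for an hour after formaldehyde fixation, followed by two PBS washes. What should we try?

Try less probe and more washing first. Polyamides bind weakly throughout the genome, and at 100 nM with two PBS washes that background can easily hide telomeres. Compare 3, 10, 30 and 100 nM, blocking beforehand with 10% normal goat serum for 30 minutes. Then wash five times for five minutes in buffer containing 200 mM NaCl and 0.05% Tween 20. Spots emerging as the haze falls would confirm the diagnosis.

If everything fades together, access is the next suspect. Limit fixation to about 10 minutes in 2% formaldehyde, permeabilize with 0.5% Triton X-100 for 10 minutes, and stain for two hours at 37 °C. Avoid FISH-style denaturation, because the probe needs duplex DNA.

Your cells may also have short telomeres that give faint spots. Include a long-telomere control, such as fibroblasts from laboratory mice, and collect z-stacks with a high-aperture oil objective. Leave Hoechst or DAPI off one coverslip, since both also occupy the minor groove.

A TRF2 antibody costain is the most useful check. Clear TRF2 spots without polyamide spots point to the probe or staining conditions, while absence of both suggests sample preparation or imaging.

If the long-telomere control still fails, check the stock by HPLC for free dye or degradation, and dilute it freshly from DMSO, since these conjugates aggregate and stick to plastic. Telomere PNA FISH is the dependable fallback if your experiment tolerates denaturation.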